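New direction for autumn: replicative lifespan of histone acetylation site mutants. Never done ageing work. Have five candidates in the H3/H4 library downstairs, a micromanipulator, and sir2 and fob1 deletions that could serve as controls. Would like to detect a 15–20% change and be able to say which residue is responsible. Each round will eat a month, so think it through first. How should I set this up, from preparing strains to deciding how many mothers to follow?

I'd rebuild the five mutants first, since a library strain's stray mutation or unnoticed diploidisation could shift lifespan as much as the effect you're after. Integrate each allele into a fresh haploid, because plasmid copy number can alter the phenotype. I'd keep two independent, sequenced isolates each, checking ploidy by flow cytometry, growth on glycerol and absence of the second H3-H4 locus, then freeze them promptly. The reference must carry the equivalent wild-type histone cassette, built the same way. In the same background, sir2 should roughly halve lifespan and fob1 extend it by 20–30%.

Assuming a mean of 25 divisions and a standard deviation of nine, 80% power takes about 50 mothers per genotype for a 20% change and 90 for 15%, or 135 allowing for five comparisons. I'd practise on 20 per control during construction, screen 50 per candidate, then confirm the best one or two with 100–120 fresh mothers split between isolates, always alongside wild type.

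For each round, I'd start with virgin daughters on coded YPD plates at 30°C, remove buds every 90 minutes or so, and refrigerate all plates overnight, sealed against drying. Rules for lost cells get fixed beforehand, with 10% spare mothers and a rank-sum comparison.

To assign a residue, I'd compare single arginine and glutamine substitutions and check that restoring lysine restores lifespan. Opposite effects support a role for acetylation without proving it. Later, fob1 doubles can test rDNA involvement, and deleting HML in MATa strains can exclude mating-type derepression.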